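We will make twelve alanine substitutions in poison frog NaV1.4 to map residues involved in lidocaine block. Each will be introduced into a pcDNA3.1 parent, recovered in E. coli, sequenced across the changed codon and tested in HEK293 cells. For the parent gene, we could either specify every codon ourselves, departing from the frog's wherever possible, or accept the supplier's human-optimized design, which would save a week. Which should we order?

This project sends one long sequence through bacteria again and again, while inspecting only a small part of it. Each passage gives damaged copies another opportunity to displace intact ones, probably by sparing their hosts some burden. An algorithm built to raise expression cannot be relied on to remove that burden.

Here each mutant could carry the correct alanine and a deletion far outside the sequencing read. Its lack of current would make the residue look essential to channel function, and its lidocaine measurement would be lost.

I recommend the first option. Poison frog NaV1.4 can remain unstable after commercial optimization, but can be stabilized by making the DNA as different from the original as synonymous changes permit. Support for this is limited to closely related genes, yet a week is cheap beside rebuilding twelve mutants.

Make divergence the stated design criterion, and prefer the lowest practical identity, since no safe cutoff is known. Remove new repeats, promoter-like motifs, extreme GC content and strings of rare codons, confirm the translation, and instruct the supplier to leave the sequence alone. Show that the parent survives regrowth before starting mutagenesis, and replace the local reads with a digest and full sequencing of every preparation to be transfected.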